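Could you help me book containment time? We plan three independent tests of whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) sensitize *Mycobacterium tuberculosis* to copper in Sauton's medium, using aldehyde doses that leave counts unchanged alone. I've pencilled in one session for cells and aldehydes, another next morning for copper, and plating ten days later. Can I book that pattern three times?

Aldehyde toxicity would be the usual concern, but your doses already deal with that. I'm more interested in two different compounds occupying one calendar slot. A common condition underrates whichever candidate it suits less, and repetition only reproduces the bias. Chemists meet this when they compare light-driven catalysts in a solvent chosen to dissolve one, although it speeds another's decomposition.

Your overnight wait favours pHBA, and would give you three runs suggesting that methylglyoxal can't sensitize. Methylglyoxal is known to protect when given first, yet increases killing when given with copper. pHBA sensitizes with a day's lead, and appears protective without it.

Keep the bookings, but change their contents. Add 1.2 mM pHBA in the first session. In the second, 24 hours later, add freshly diluted methylglyoxal to its wells along with the copper series, keeping time-matched controls for both schedules.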